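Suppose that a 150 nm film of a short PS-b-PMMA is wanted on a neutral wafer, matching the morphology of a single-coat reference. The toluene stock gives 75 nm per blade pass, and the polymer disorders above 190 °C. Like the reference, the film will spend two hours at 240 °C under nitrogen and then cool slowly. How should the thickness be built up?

Adding a second pass would leave an internal boundary, and such boundaries can matter when structure develops before the two sides mingle. In PS-b-PMMA annealed in its ordered state, two coats can adopt a different orientation from one, probably because each forms domains separately and keeps that early arrangement.

This requires domains to form while the layers are still distinct. Here the film is held 50 °C above its disordering temperature, where short chains diffuse freely across so small a distance. Domains appear only on cooling, in what is already a uniform melt.

Apply two passes of the existing stock, confirm 150 nm, heat as planned, and treat the product as one film.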